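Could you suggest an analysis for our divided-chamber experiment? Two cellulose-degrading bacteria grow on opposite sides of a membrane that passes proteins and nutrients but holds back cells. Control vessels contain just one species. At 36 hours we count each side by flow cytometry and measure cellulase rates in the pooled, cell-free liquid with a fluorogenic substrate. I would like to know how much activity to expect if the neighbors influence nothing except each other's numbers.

Accumulated enzyme often stops rising in proportion to cell number. Scaling by activity per cell then expects too much from a population that expands and too little from one that shrinks, creating false interactions.

1. In the same vessels, grow each species alone to densities covering its control and paired counts, with identical starting substrate and a 36-hour harvest.
2. Fit rate = un/(K + n), where n is density, u the plateau, and K the half-saturation density.
3. Add the fitted rates at the paired counts.
4. Compare your observation with that expectation and with the two control rates simply added.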